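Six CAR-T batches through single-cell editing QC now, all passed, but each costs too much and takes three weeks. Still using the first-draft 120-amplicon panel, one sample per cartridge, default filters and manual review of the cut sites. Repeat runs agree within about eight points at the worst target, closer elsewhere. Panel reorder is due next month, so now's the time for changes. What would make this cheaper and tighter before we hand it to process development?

I'd shrink the panel, multiplex samples and automate the calling. Keep the on-target sites, confirmed or high-risk off-targets, amplicons flanking each cut for copy number, and about 20 common SNP amplicons for donor identity, dropout and normalization. That may leave 40 to 60, with sequencing falling roughly in proportion. Move the remaining off-targets to bulk sequencing.

Multiplexing is probably the biggest saving. Pool two or three donors per cartridge and separate them by SNPs, or use antibody hashing for batches from one donor. About 2,000 cells each gives roughly two points of sampling uncertainty at 95% confidence. Keep single-sample runs for rare translocations, or when waiting to pool would delay a batch.

Eight points is well beyond sampling noise, and most likely reflects allele dropout or inconsistent review. Before ordering, reanalyze the repeats with fixed cut-site windows and minimum depths of 10, 20 and 30 reads per cell at that target. If the gap closes, lock those rules. If it persists, or you lose many cells, redesign that amplicon. Review only flagged calls from then on, and check how much of the three weeks is sequencing queue.

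Also compare on-target allele frequencies and indel lengths with bulk sequencing of one batch. Short single-cell amplicons can undercount deletions over roughly 40 bp, even when repeats agree. If those are depleted, add a longer amplicon to the order to test, keeping the cut within the reads.

Before handover, run two or three retained batches in duplicate on the new workflow against preset acceptance limits, and freeze plenty of aliquots of one as a standing reference.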